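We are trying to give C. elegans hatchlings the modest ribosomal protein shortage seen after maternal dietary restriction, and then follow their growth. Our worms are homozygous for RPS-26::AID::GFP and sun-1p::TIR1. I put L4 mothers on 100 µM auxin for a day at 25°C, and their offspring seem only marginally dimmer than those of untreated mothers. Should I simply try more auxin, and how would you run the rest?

Yes, titrate the auxin. Raising the dose is futile when the TIR1 driver does not lower the protein that reaches the hatchling, as happens with gld-1p and RPS-26. Your worms already carry sun-1p, which acts in the germline and early embryo and suits this purpose. Your dose is simply below the usual working level.

1. Raise mothers without auxin until L4.
2. Transfer them to plates with 0, 125, 250 or 500 µM IAA for 24 hours at 25°C. Use the same strain for the untreated group, because ribosomal tags slightly reduce body size.
3. Pick 1.5- to 2-fold embryos into individual auxin-free chambers with abundant food, and image every 10 minutes.
4. At hatching, subtract background from each animal's fluorescence, divide by body area, and normalize to the untreated mean.
5. Choose the dose giving a 10-15% reduction, which resembles maternal dietary restriction. Expect it to lie near 250 µM. A change this small is hard to judge by eye, so rely on the measurements.
6. Repeat at that dose, aiming for about 100 animals per condition across three independent experiments.
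7. Straighten each outline and estimate volume V by assuming rotational symmetry. Apply a three-point median filter to the volume trace.
8. Fit ln V against time by robust regression over roughly 2.5-6 hours after hatching. The slope is the specific growth rate. Keep to this early window, because protein and growth largely recover during L1.
9. Check that dimmer individuals tend to grow more slowly, allowing for considerable scatter, and that fluorescence and growth return toward control values together.

Describe the outcome as the effect of hatching with less RPS-26. Since your driver also acts in early embryos, the experiment cannot separate reduced maternal loading from degradation in the embryo.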